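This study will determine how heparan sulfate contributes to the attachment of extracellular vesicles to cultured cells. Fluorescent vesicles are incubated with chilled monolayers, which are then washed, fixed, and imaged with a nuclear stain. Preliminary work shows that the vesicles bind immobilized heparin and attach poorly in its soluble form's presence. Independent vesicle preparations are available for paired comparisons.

Both preliminary observations concern heparin, which carries more sulfate and binds more proteins than native heparan sulfate (HS). They leave open the possibility that HS impedes attachment. For fibroblast vesicles on fibroblasts, its removal from either partner can increase binding by a factor of about 2 to 2.5.

The primary comparisons will therefore be heparinase versus mock treatment, applied separately to cells and vesicles. Acquisition settings will be fixed on a digested pilot, with linear detection required from 0.1 to 5 times control. Saturated runs will be reacquired in full because clipping understates increases. Valid runs must also have confirmed HS removal, matched particle counts, and reduced binding of a known HS-dependent ligand.

The outcome will be integrated fluorescence per nucleus, using a single threshold within each experiment. We will report exp(mean(ln(treated/mock))) with a two-sided t-test of the log ratios against zero. Ratios reliably above one will support a barrier, and those below one an attachment role. Because published directions conflict, each combination of vesicle source and recipient will be tested separately.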